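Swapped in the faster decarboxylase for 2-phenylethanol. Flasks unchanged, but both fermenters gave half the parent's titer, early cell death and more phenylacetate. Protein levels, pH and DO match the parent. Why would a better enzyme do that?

Most likely the decarboxylase now outruns the reduction step, so toxic phenylacetaldehyde accumulates and some is oxidized to phenylacetate. Flasks probably never reach the flux that exposes this.

1. Reductase capacity is the likeliest limit. Express more alcohol dehydrogenase, such as yeast Adh6 or E. coli YahK, or weaken decarboxylase expression.
2. NAD(P)H may run short under glucose-limited feeding. Raise the glucose feed modestly and supply any phenylalanine gradually.

To distinguish them, pulse glucose into a fermenter sample taken before the die-off. A rapid shift from aldehyde to alcohol, relative to an unpulsed control, suggests cofactor supply, while little change suggests reductase capacity. Extract immediately, since the aldehyde is unstable.

Use the parent meanwhile, and hold off deleting aldehyde dehydrogenases, which are probably protecting the cells.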